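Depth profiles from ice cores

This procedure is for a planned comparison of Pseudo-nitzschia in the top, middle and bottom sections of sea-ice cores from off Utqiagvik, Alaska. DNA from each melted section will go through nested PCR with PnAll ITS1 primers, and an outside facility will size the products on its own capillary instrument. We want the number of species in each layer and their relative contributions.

The detail that matters is nested PnAll amplification of Alaskan ice, which commonly yields a 190 bp product from Fragilariopsis oceanica. Treating all products as Pseudo-nitzschia adds a species and dilutes the real ones in every layer containing it.

1. Send sequenced products to the facility for calibration, because raw sizes can read about 4 bp short. Keep 1 bp resolution and sequence common peaks.
2. Classify before counting, since falling within range does not establish genus. Accept 142, 147, 150/151 (one species), 168, 178 and 180 bp as Pseudo-nitzschia. Record 190 bp as F. oceanica and leave the rest unassigned.
3. As a first approach, count only confirmed species and divide each one's signal by their combined signal. This keeps the other genus out of both measures.
4. Repeat with all peaks. If values and depth trends barely change, your conclusions do not rest on this choice.
5. Label the profiles as confirmed species only, because unassigned peaks might be further Pseudo-nitzschia. Give every layer its own F. oceanica and unassigned percentages of total signal.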